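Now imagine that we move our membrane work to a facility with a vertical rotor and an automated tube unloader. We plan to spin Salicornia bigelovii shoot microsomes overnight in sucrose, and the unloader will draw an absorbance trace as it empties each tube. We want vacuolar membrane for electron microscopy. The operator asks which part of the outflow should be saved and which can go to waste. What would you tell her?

Save every fraction from a continuous gradient, and let a V-ATPase blot choose the pool. You may be tempted to program the familiar light window, ending at 22% sucrose. But after a night in a sucrose gradient, tonoplast from these shoots sits at 26–31%, an estimated 1.12 grams per milliliter. Your window would close at about 1.09, and much of your sample could go down the waste line. A vertical rotor shortens the journey, but vesicles still stop where the liquid matches their density. Nor will the trace identify them, because other membranes absorb too.

So pour 20–45% sucrose, load microsomes prepared in buffer matched to the sap's osmolality, and run for fourteen hours at 100,000 × g and four degrees, accelerating and braking gently. Have the machine deliver twelve equal fractions. Read each on a refractometer, and blot equal volumes for V-ATPase, with plasma membrane H⁺-ATPase and PsbA to show what else comes along. Work out each fraction's percentage of the total V-ATPase, combine the peak tubes, and take that enriched material to the microscope.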